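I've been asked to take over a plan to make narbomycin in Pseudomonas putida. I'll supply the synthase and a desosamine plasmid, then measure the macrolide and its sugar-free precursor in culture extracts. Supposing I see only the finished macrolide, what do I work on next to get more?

I can't choose from conversion alone. In E. coli K207-3 flasks, desosamine genes can cut molar output about thirtyfold with no precursor showing, and deleting host pathways sharing the TDP-sugar precursor boosts titre upwards of tenfold. That isn't established for Pseudomonas, so I need an empty-vector control under matching selection, and calibrated totals of both compounds in moles.

If the totals match, or both are tiny, I'll tackle the synthase. If the sugar strain lags far behind, I'll try deleting this host's corresponding pathways and keep the changes if narbomycin titre climbs.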